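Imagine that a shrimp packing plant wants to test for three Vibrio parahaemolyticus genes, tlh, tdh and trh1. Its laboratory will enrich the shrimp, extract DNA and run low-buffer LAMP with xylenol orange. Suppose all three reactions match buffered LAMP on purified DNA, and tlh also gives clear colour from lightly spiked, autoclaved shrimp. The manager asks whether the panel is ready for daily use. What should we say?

The usual approach is to let purified DNA vouch for the primers and one target vouch for the food. Its flaw is that a single primer set can fail despite both checks. In spiked, autoclaved shrimp, a trh1 set can amplify without clearly turning xylenol orange, and colour can need roughly a thousand times more starting bacteria than qPCR. Weak amplification probably yields too little acid, though the extract's own buffering could also be responsible.

So we give every gene its own test in shrimp, which costs a day or two. We spike replicate target-free portions at tenfold intervals from 1 to 10,000 CFU per 2.5 g and keep unspiked controls. We enrich and extract as the plant will. At 37 °C, 4 hours is workable for autoclaved shrimp and 16 for raw. Then we compare colour and qPCR limits on identical extracts.

Any gene whose colour lags gets qPCR on its negatives. Tell the manager to confirm every negative that clears product until that gene matches qPCR on spiked and naturally contaminated shrimp.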